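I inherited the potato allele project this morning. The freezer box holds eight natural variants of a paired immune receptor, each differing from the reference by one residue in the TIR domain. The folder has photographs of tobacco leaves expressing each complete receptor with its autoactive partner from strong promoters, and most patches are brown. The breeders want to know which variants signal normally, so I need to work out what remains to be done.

I cannot pass those brown patches yet, because an overexpressed pair can conceal a faulty TIR domain. I need a reference TIR fragment that spans these sites and kills tobacco tissue unaided. If I find one, I will express each variant fragment alone beside reference and GFP controls, score around day three, and blot both formats before collapse. Repeatably weaker death in either format, with normal protein, goes down as impaired. Fragments might overcall defects, which is poorly tested, so I will include a neutral variant and check disagreements in potato.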